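It is tempting to conclude that bacteria engineered to catch virus-like particles work poorly when particles lacking the target protein stick almost as well. Yet those blank particles have a stickiness of their own, probably through sugars, so subtracting them understates capture.

Likewise, fly larvae carrying an inactive version of a nerve-silencing protein look like ideal normal animals. Their attraction to pheromone can nevertheless be weakened, possibly by indirect toxicity, which shrinks the apparent deficit in silenced larvae. Each control has already moved in the treatment's direction.

**Exercise**

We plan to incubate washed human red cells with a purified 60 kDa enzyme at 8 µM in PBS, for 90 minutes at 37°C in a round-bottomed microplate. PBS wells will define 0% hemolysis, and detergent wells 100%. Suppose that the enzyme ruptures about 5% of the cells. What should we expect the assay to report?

**Solution**

Everything rests on one reference, assumed to be harmless. If that reference contributes to the measured outcome more than it does in the test, the excess is deducted from the treatment.

PBS corresponds to the blank particles and the supposedly normal larvae. Washed cells can lyse appreciably in it, whereas protein can protect them, probably by coating surfaces and membranes. The enzyme wells may therefore have less background. Expect a value that could fall below 5%, reach zero or turn negative. The shortfall must be measured.

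Add wells of 8 µM bovine serum albumin (BSA) in the same PBS. Calculate hemolysis as 100 × (enzyme − BSA)/(detergent − BSA), and report PBS separately. Without those wells, a reading equal to PBS could conceal activity as large as the PBS background.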